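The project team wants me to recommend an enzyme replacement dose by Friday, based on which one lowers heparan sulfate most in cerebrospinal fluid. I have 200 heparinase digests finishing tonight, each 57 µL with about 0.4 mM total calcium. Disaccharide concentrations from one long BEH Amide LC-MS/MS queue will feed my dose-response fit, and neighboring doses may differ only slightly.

My fit could mislead if isomers start overlapping midway and inflate later readings. This column reportedly deteriorates fast on calcium-containing digests lacking EDTA, so heat inactivation isn't enough. After incubation, I'll add 3 µL of 50 mM EDTA per well to reach 2.5 mM, a comfortable excess. Then I'll heat and filter with regenerated cellulose, avoiding the PEG-like leachates of polyethersulfone and polypropylene plates. The benefit hasn't been quantified, so I'll confirm that a pooled control stays resolved from first injection to last before ranking doses.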